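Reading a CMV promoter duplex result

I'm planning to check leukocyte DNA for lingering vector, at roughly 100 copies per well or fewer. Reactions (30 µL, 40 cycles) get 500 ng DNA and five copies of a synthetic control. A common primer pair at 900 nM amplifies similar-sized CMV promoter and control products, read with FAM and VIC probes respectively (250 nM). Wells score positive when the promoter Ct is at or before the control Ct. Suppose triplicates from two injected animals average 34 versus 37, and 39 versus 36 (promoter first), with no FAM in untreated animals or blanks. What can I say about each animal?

Each well holds DNA from roughly 80,000 diploid cells. If both products amplify and report similarly, a three-cycle lead means about eightfold more template. The first animal therefore has roughly 40 promoter copies per well, while the second has roughly 0.6, effectively the single-molecule level.

Shared primers raise the possibility that one product suppresses the other. Each primer supplies 27 pmol, or about 1.6 × 10¹³ molecules, and each probe about 4.5 × 10¹². Five copies doubled 36 times give roughly 3 × 10¹¹ products, so the leading target crosses threshold having used only a few percent of the primers. Three cycles later, consumption is at most around 15 to 20%, and the reaction is beginning to slow. Competition could thus delay the trailing signal and exaggerate either gap, but should not reverse the order. Controls at 36 and 37 also argue against substantial inhibition in the second animal.

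Sampling matters at these amounts too. A nominal five-copy spike varies by about 2.2 copies between wells, commonly shifting Ct by up to a cycle, and is absent from fewer than 1% of wells. That could flip a close call but is very unlikely to explain a three-cycle difference across triplicates. At around one promoter copy per well, however, some wells should be blank, so an average of 39 needs to be read alongside the individual curves.

The first animal is positive, with roughly tens of promoter copies per 500 ng, consistent with lingering vector DNA but not demonstrating intact vector or expression. The second is negative by the stated rule, meaning below the nominal five-copy cutoff. It cannot be called vector-free, since genuine late FAM curves with clean untreated samples and blanks suggest a trace. If that distinction matters, more wells from a fresh extraction would test it.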